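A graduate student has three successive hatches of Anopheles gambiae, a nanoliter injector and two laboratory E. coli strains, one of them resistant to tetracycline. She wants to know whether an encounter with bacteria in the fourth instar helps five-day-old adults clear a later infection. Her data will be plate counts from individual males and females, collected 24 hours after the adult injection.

The design follows from what reaches the plate:

Colonies recovered = challenge bacteria remaining + larval bacteria carried over.

Heat-killing the larval dose removes the second term, but it also tends to erase the reduction she hopes to see in the first. The likely reason is that dead cells do not keep stimulating immunity through metamorphosis. Live cells should reduce adult loads by somewhat over half in females and further in males.

She should therefore remove carryover at the plate. Larvae receive the sensitive strain alive, at about 34,000 colony-forming units in 69 nL. Adults receive a similar dose of the resistant strain, and their homogenates go onto tetracycline.

Any reduction could reflect wounding, bacterial molecules or lasting stimulation. Against untreated larvae, sterile LB tests the first, culture heated at 95°C for 10 minutes tests the second, and undegradable microspheres test the third, which remains a hypothesis. Each hatch needs ten or more adults per group and sex.

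Finally, unchallenged adults supply hemocyte counts and, on plain agar, the carryover term. Elevated hemocytes or surviving bacteria make the finding transstadial immune activation.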